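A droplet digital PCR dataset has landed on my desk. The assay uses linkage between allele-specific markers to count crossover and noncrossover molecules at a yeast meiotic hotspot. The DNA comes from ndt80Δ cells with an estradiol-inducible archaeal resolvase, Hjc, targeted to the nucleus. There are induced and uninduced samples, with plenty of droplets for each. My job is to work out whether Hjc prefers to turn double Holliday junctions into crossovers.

Precise counting won't help if the control misstates the background. These cells go on breaking their DNA while arrested, feeding a steady stream of noncrossovers. Hjc would probably cut some of their precursors, so subtracting uninduced counts could hide its own noncrossovers and suggest a preference it lacks.

I'll request a repeat in a REC104-FRB anchor-away background. Junctions should form undisturbed until about 80–85% of cells are fully synapsed. We'll then block further breaks with 1 µg/mL rapamycin, allow roughly an hour, save a baseline and add 4 µM β-estradiol for four hours.

The deciding check is a flask given only rapamycin. Both product counts must hold steady there, as must junctions on a blot of crosslinked DNA. Any continued rise means checking depletion and inducing later. The timing comes from Southern work at HIS4::LEU2, so I need to pilot it for our assay.

After normalizing to total locus copies, I'll calculate (final − baseline crossovers) / (final − baseline noncrossovers) in the culture given both drugs. Only a value well above one will persuade me of bias.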